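Does a mutation ever remove only what its label says? I have been reading about the gene regulator YAP, whose S94A variant is used to break its link with the partner TEAD. It also weakens association with another partner, SRF, so mammary cell responses can vanish and TEAD gets undeserved credit. One structure can support several jobs.

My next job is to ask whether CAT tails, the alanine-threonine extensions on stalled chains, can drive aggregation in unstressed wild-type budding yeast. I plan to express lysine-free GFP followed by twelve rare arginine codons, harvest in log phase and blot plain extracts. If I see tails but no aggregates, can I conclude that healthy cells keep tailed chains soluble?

I too would be trusting an alteration to have a single effect, when shared structure invites a second. My lysine substitutions correspond to S94A, escape from ubiquitylation is the intended change, and carrier abundance is the unmeasured casualty. Here, though, the error would be a false negative, making tails look harmless.

Lysine-free GFP accumulates poorly, possibly because it misfolds, and this reporter shows no aggregates in plain extracts despite being tailed. I should use the lysine-free Protein A ZZ domain on a ribozyme-cleaved message, which aggregates conspicuously. Since either change might matter, I'll keep both. First I'll check that stop-codon versions with and without lysines accumulate similarly, then score tails and aggregates separately.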